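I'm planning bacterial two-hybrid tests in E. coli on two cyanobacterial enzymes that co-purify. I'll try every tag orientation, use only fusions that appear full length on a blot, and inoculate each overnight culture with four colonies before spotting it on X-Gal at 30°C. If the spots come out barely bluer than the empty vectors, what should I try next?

Poor expression is the usual suspect, but your blots will cover that. I'd look at the way each spot gives one colour for several clones. A combined readout can sit near baseline while one contributor changes sharply. People scoring fungal pellets meet a version of this when recovering pellets get rounder but more ragged, and an index combining the two traits stays flat.

Your clones wouldn't cancel, but pale ones could dilute a blue one, or be the only ones picked, and you'd abandon a real partnership. In GAL4 yeast two-hybrid tests, a true interaction can show in only 5–20% of colonies. For bacteria, that's just a suspicion.

To settle it, patch 50–100 co-transformants separately, with equal numbers of both empty-vector controls, and count the blue fraction at the same time point. A responding minority should appear as distinctly blue patches in excess of the controls. If that excess returns after a new transformation, treat it as support for binding, however many patches stay pale.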